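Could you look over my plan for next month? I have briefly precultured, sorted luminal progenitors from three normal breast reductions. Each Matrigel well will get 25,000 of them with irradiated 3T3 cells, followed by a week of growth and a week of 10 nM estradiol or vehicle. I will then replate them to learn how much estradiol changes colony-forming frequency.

The 3T3 cells in your gels stand out. They raise colony-forming frequency themselves, hiding most of an estradiol effect that is about twofold in denser, feeder-free gels. Seed 50,000 progenitors alone per well. Labs get differing results, so include equally dense wells with 200,000 feeders, looking for a higher vehicle baseline and smaller fold change. Try PGR, GREB1, H19 and ESR1 together at 24 hours, perhaps also day seven, and never drop a donor just for flat PGR and TFF1. Take your main estimate from the progenitor-only gels.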